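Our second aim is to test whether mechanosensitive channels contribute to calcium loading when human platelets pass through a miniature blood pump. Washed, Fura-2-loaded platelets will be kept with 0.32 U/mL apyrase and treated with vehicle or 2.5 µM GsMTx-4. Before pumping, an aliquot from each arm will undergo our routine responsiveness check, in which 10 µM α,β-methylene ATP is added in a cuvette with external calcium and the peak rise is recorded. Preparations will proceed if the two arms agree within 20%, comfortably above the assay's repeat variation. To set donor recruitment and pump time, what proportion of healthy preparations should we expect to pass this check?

The check reports P2X1, an ATP-gated channel that desensitizes readily. Apyrase at 0.32 U/mL should preserve its responsiveness, and 10 µM α,β-methylene ATP is a strong stimulus. Donors differ in response size, but pairing the arms cancels most of that variation, and repeat error is already well below the limit. Nearly every preparation should therefore pass, provided GsMTx-4 leaves P2X1 alone.

That proviso depends on how the peptide works. It partitions into the outer membrane leaflet and alters the mechanics around channels, which gives no guarantee of selectivity. At 2.5 µM there are about 1.5 × 10¹⁵ molecules per millilitre. Assuming 2 × 10⁸ platelets in that volume, each has roughly seven million peptides available, against a few tens of millions of outer leaflet lipids. If only a few percent bind, there is about one peptide per few hundred lipids, spaced on the order of ten nanometres apart. Most membrane channels would have peptide nearby.

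P2X1 is a plausible casualty because its function depends on its lipid surroundings, including cholesterol, and opening rearranges its transmembrane helices. Its brief calcium peak also follows channel influx fairly directly, leaving little reserve to hide partial inhibition. The absence of pumping offers no protection against this effect. A reduction of even one third would put the typical preparation outside the 20% window, and a precise assay would reject it consistently.

The best planning expectation is thus that only a minority of healthy preparations will pass, possibly almost none, with the GsMTx-4 arm reading lower. Confidence is moderate, since membrane loading cannot fix the size of the inhibition. Before booking recruitment and pump time, run the paired check on three or four donors. If suppression appears, qualify preparations before adding peptide and desensitize P2X1 in both pumped arms, so that a reduced response to released ATP is not mistaken for mechanosensitive channel block.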